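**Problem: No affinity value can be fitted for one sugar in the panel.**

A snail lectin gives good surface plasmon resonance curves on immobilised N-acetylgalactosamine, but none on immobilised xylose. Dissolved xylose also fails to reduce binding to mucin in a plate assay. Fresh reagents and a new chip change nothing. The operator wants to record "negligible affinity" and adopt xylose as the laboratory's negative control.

Tethered-sugar and competition assays both miss a separate site that buries the sugar's anomeric hydroxyl. The usual linker blocks entry to it, and filling it displaces no mucin. Xylose might therefore bind as well as the main ligand does, however often these negatives repeat.

To resolve this, titrate free xylose into the lectin by isothermal titration calorimetry, running N-acetylgalactosamine for comparison and subtracting dilution heats. Recheck a flat trace at another temperature. Adopt xylose only if its occupancy, [sugar]/(Kd + [sugar]), is negligible at your highest working concentration, where Kd is the dissociation constant.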